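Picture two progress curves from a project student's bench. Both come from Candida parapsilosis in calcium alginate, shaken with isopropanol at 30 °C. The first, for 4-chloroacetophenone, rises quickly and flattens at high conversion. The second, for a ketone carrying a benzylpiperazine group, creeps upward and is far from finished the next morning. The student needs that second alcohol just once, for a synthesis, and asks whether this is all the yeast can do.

Curves like these arise because an easy substrate reaches its plateau even with a mediocre catalyst, while a slow substrate exposes every shortfall in activity. And the catalyst here includes the ion holding the gel together. Replace calcium with zinc, and a sluggish reduction can gain tens of percentage points, although a barely reactive ketone may remain poor.

So have the student drip one cell-alginate mixture into two chilled baths, containing 2% w/v zinc chloride and 2% w/v calcium chloride. Cure for 12 hours, wash three times in Tris, and give equal bead masses 10 mM of the slow ketone with 4% v/v isopropanol. Measure at 2, 4, 8 and 24 hours, and check enantiomeric excess. You need that comparison because the supporting evidence is slim.

You may object that zinc is toxic. But the yeast's reductase is itself a zinc enzyme, and it can recover NADH from isopropanol unaided. Whether zinc helps that enzyme or alters permeability is unknown. The practical price is faster decline on reuse, so begin with zinc for one run and calcium for many.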